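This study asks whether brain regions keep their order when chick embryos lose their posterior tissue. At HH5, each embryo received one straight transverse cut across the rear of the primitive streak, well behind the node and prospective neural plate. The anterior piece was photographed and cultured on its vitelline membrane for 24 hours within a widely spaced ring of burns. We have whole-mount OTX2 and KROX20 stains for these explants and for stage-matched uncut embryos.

The natural first analysis is to read marker order directly along the photographed axis, and we will do exactly that.

Such a reading becomes misleading when the node and streak are cut out and a slot is left between the halves of the neural plate. Under loose confinement, those halves can collide and protrude backwards into the opening, carrying OTX2 behind KROX20. Those preparations need their edges pushed together and a close barrier burned all around. Our cut lies behind the neural plate and leaves its midline continuous, so there are no separated halves to bring together. The existing cultures are suitable as they stand.

We will align each stain with its starting photograph and conceal the group labels. A scorer will record whether each marker is present and, where both are, whether OTX2 lies anterior to KROX20. Specimens lacking either marker will be tallied separately. We will report the proportion with normal order in each group, with confidence intervals, and compare groups using Fisher's exact test. Conclusions will concern posterior tissue loss with the node retained.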